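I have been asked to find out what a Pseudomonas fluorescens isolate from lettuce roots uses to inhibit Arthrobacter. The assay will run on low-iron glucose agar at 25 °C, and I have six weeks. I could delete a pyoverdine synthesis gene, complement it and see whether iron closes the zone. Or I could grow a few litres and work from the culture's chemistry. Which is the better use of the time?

The first route infers what a product does by breaking the equipment that makes it. Biological equipment is often shared, so several things may disappear, and I would blame the only one I was watching. Pharmacologists meet this with a BRAF mutation meant to stop the kinase pairing up: it also weakens binding of some drugs, so a lost response can exaggerate the need for pairing.

My unwatched loss would be another antimicrobial that relies on the pyoverdine pathway. Complementation would restore both, and iron would repress both. I could get three agreeable results and still name the wrong molecule. This can happen in P. putida, possibly through shared machinery, but the evidence is one strain, so for my isolate it is only a suspicion.

I'll take the chemical route, since the genetics could show only dependence on the pathway. I'll bind pyoverdine to C18, wash with water, elute with 70% acetonitrile, remove the solvent and check purity by HPLC. Then I'll test doses spanning the isolate's own output on the same agar, beside solvent and iron-saturated controls. I'll also try casamino acids medium, looking for pyoverdine without antagonism. I'll name it only if realistic doses reproduce the zone and the activity purifies with it.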